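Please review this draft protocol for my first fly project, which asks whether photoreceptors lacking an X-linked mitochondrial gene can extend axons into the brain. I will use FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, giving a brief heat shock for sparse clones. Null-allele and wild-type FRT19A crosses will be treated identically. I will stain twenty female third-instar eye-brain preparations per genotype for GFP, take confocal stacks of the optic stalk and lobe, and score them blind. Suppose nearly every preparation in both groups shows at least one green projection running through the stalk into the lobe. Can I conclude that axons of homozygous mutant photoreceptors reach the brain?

Let's start with what makes an axon green. Our females carry the null opposite Tub-Gal80, so the recombination that removes Gal80 also makes the cell homozygous mutant. Stray FLP activity outside the heat shock gives the same genotype, and lingering Gal80 only hides mutant cells. Neither gives us a false positive.

Could something else supply one green projection? A late third-instar disc holds a few thousand photoreceptors, so escape from repression in one per thousand would satisfy our criterion in most preparations. However, Tub-Gal80 is present for days before GMR-Gal4 switches on, and inadequate repression should give widespread faint labeling, unlike discrete bright clones. Bolwig's nerve also crosses every stalk, carrying about a dozen larval photoreceptor axons that reached the brain in the embryo. Gal80 should silence these too, but antibody staining could reveal a weak signal. Extending our stacks into the attached disc distinguishes both possibilities from a real clone.

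Next comes timing. Mitotic recombination happens in dividing precursors, before they have axons, so a labeled clone must have grown its axons after becoming mutant. Its mitochondria are inherited, though. Three to five divisions leave roughly an eighth to a thirty-second of the original protein per cell before turnover, which could support a journey of a hundred or so micrometers over several hours. That limits what we can say about the protein's role, but leaves the genotype intact. Likewise, one successful axon per preparation could coexist with many failures, so matching scores would not establish normal efficiency.

Provided we trace the scored projections back to bright clones behind the furrow, there is little risk in concluding that at least some homozygous mutant photoreceptors send axons into the brain. We can go ahead on that basis, without claiming that the gene product is dispensable for outgrowth.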